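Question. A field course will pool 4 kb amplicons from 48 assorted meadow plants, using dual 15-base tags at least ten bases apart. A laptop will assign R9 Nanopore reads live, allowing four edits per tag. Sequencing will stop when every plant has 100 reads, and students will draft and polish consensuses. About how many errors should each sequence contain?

Model answer. A quota is being filled under a lenient definition of what counts. Quotas predict precision only when the items counted come from the intended source. Leniency fills them sooner, partly with intruders whose differences need not average out.

These bins will reach 100 with help from other plants' reads. Students expecting a dozen errors or fewer could instead average around 80, probably because of that mixture, and mistake them for natural variation. The figure is rough and will vary among specimens.

Even with well-separated dual tags and polishing, four edits can be about ten times less accurate than two. The class should count only filtered reads matching both tags within two edits, and run longer, aiming for 100 or more and accepting no fewer than 30. Subsampling deep bins against independent references should then show whether the stopping point is adequate.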